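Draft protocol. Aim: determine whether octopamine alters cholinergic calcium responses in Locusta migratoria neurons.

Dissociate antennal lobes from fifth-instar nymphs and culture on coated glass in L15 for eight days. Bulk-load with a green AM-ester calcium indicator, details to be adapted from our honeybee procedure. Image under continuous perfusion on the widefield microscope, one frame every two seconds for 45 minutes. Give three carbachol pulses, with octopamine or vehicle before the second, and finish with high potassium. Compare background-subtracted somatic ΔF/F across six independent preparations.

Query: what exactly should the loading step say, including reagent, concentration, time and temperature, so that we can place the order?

The loading step has to leave enough dye in the cytosol for the third carbachol pulse to be comparable with the first. Bleaching should be manageable over 1,350 frames with dim, shuttered illumination, and the vehicle group accounts for ordinary receptor desensitization. Esterases in serum or accumulated in the culture medium could cleave the dye before entry, but rinsing and loading in saline largely removes that problem.

The harder issue is what the neurons do with the dye once it is inside. Insect cells can export anionic indicators through organic anion transporters, and retention in honeybee cells does not establish retention in locust neurons cultured for eight days. With perfusion carrying exported dye away, Fluo-4 could fade substantially within 45 minutes. Calculating ΔF/F would not rescue a signal approaching background, and a weak final potassium response could be mistaken for poor health. This is a plausible risk, though its size in these cultures is uncertain.

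Probenecid could slow export, but it also affects membrane channels and cyclic nucleotide transport, which is unwelcome when testing octopamine. A better retained indicator, loaded at room temperature to limit export and sequestration, is the cleaner choice. One spare day-eight coverslip should first go through the full vehicle recording to confirm that baseline fluorescence and the potassium response persist, since the following conditions are starting values.

Order Cal-520 AM, anhydrous DMSO and Pluronic F-127. The step should read: "Rinse cultures twice in serum-free locust saline. Incubate in freshly diluted 5 µM Cal-520 AM with 0.02% Pluronic F-127 and no more than 0.2% DMSO in saline for 60 minutes at 22 to 25 °C in the dark. Wash three times, allow 20 minutes for de-esterification at the same temperature, and image immediately."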